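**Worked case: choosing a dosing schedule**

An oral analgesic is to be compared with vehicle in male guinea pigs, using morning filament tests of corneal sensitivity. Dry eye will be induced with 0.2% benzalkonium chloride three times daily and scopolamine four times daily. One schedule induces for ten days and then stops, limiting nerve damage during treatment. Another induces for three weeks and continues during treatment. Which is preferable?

The first schedule assumes that prolonged exposure pushes sensation steadily in one direction. Injured tissue, however, can pass through opposite states under a constant insult.

These corneas barely respond to touch around day 10, probably because they are acutely injured. Treatment begun then would have little touch response to reduce, and a useful drug could be discarded. Stopping induction would add a recovery course that has not been characterized.

The second schedule is preferable, because the cornea becomes hypersensitive by day 21 despite continued dosing. Monitor ulcers with a veterinarian, and take the baseline on day 21. Randomize when edema and ulcers have largely cleared, dry eye remains and sensitivity exceeds that of saline controls. Maintain both agents during treatment on days 22–35, and confirm that vehicle animals stay hypersensitive.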